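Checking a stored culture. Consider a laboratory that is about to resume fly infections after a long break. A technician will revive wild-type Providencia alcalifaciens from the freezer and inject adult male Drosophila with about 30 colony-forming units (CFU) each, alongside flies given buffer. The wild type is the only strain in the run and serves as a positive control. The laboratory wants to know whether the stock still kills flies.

The standard procedure uses a single fully lethal dose, and its weakness appears when it is used to declare a gene dispensable. In these flies, a P. alcalifaciens mutant may keep pace with wild type at about 30 CFU although it kills later and less often at about 10. Such judgments need an additional comparison just below full lethality, at equal viable counts.

The technician, however, has no mutant and is judging no gene. The question is whether the stock kills at a dose that ought to be lethal, and that dose tests it directly.

Streak the stock, check its purity, and grow a fresh culture. Dilute it to deliver about 30 CFU per fly, and plate a sample to verify the dose. Inject the infection and buffer groups in one sitting, hold them at 25°C, and record deaths for three days. If the infected flies all die while the buffer group remains healthy, accept the stock and resume work without adding a second dose.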